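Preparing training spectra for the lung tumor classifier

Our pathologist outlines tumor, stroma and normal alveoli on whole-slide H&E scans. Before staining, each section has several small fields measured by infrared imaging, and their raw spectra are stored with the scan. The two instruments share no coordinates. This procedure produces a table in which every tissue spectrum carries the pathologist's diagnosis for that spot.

1. Locate each field before copying any outlines, because a misplaced field corrupts its training labels.

2. Assign background label 0 in both images. Threshold integrated raw absorbance, since scattering correction makes empty pixels look absorbing. In the scan, subtract the glass color in optical density space and mark near-white pixels.

3. Match pixel sizes and cluster the tissue into eight spectral and ten stain classes, so that labels can be compared pixel by pixel.

4. Maximize restricted mutual information, MI + m·log₂(1−α) + b·log₂(1 + αm/b), with α = 0.25. MI is mutual information in bits over all labels, m is the fraction of pixels labeled 0 in exactly one image, and b is the fraction labeled 0 in both. The last term is zero when b = 0. This step matters most, because plain MI accepts tissue on glass as agreement and can favor background-rich positions despite the separate label.

5. Transfer diagnoses only if m is small, alveolar walls overlap, and the position survives changes in α and cluster counts, because even a failed search returns a best score.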